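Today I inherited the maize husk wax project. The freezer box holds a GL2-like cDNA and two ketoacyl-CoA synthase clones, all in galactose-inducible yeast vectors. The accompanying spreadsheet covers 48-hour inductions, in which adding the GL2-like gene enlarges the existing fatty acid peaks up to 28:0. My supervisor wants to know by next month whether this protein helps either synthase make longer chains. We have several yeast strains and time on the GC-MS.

The spreadsheet cannot give me a firm no. A maize pair can stop at the host's own limit under GAL1 and still add two more carbons under a different regime. Recloning is therefore the best use of my month.

First, I will check which synthase is closest to CER6 and start with that one. It and the accessory gene go behind the constitutive GPD promoter on high-copy plasmids.

Second, I need a wild-type diploid with its own elongase working. An elo3 haploid is tempting for its low background, but such hosts can show no extension despite expressing the genes. Whether the deletion or the ploidy is responsible is unsettled.

Third, I will grow three transformants each of empty vectors, synthase alone, accessory alone and the pair, in selective glucose at 30°C for 72 hours. This is where I must not economize. The effects of promoter, carbon source and duration have not been separated, so harvesting a day early might lose what I am looking for.

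Fourth, I will prepare methyl esters and run dilute standards of 30:0 and longer chains beside them. My table gets one column for total amount and another for maximum length. Bigger familiar peaks count only toward the first. Extension requires a longer product found with the pair and in none of the three controls.

Fifth, I will repeat the set in a different diploid strain.

Until then, my progress report will give the old promoter, medium, time and host, and say that they may conceal extension. Even a second negative will apply only to the conditions tried. If 30:0 does appear, it could depend on yeast components, and it will not demonstrate binding. Maize reaches about 34 carbons, which yeast may never match, so I would propose mutant analysis or complementation next.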